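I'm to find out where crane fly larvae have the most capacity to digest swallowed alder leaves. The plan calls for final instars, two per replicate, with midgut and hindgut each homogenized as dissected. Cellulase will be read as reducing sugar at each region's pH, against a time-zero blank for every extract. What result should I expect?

The obvious worry is sugar already in the gut, but the blanks take care of that. What bothers me more is that I'd be describing a cavity from a sample that includes its container. If a measurement can't tell "in" from "next to", everything next door is added to the total. Ground-up lymph nodes mislead in this way: bacteria lodged in the capsule and attached vessels grow into colonies and are taken to have entered the immune tissue.

My capsule is the gut wall, whose enzymes may never reach a leaf fragment. I should expect totals that overstate the luminal activity wherever the wall is rich in enzyme. In one wood-feeding beetle, the midgut lumen holds only about a fifth of that region's cellulase, so whole segments favour the midgut and contents favour the hindgut. I suspect a false midgut lead here too, but can't predict one, since insects differ in this split.

I'll therefore measure contents and wall separately. Each segment gets its own dish with 100 µL of cold buffer. I'll slit it, open the midgut's peritrophic membrane, and rinse out the food without scraping. Only then will I disrupt the fractions, assaying supernatants and detergent extracts of the pellets. If luminal shares prove similar across regions, whole segments will do. Otherwise I'll rank by contents alone.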